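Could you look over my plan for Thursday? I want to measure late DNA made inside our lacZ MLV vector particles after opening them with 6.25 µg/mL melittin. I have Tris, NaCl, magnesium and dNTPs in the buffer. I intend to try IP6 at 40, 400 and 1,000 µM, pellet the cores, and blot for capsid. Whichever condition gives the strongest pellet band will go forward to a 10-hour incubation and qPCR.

First add 6.7 mM neutralized ATP, or the same concentration of CTP. Efficient synthesis in these particles takes millimolar ribonucleotide on top of IP6 and dNTPs. Do not substitute GTP or UTP, which protect cores yet leave synthesis poor.

Next, choose conditions by late DNA copies. Your blot would favor the highest IP6, whereas synthesis is best at 40–80 µM and drops above 160 µM.

On Thursday, run 40 µM IP6 with and without ATP, plus a no-dNTP blank. That checks whether the requirement, established in just one buffer system, holds in yours.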